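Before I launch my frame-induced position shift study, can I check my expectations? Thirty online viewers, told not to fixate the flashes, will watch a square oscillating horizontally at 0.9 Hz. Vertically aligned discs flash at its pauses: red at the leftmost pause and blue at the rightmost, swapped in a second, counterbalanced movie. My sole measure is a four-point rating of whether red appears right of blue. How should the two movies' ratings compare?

The ratings should go opposite ways: high for "red right of blue" when red flashes at the leftmost pause, and low when the colours are swapped. Flashes tend to be seen at their positions relative to the frame. With the square at its leftmost, the disc sits towards its right side and so appears shifted right, while the other disc appears shifted left.

Might viewers track the square, putting the flashes on different parts of the retina? Some probably will, but looking left puts that flash to the right of gaze, so any resulting offset has the same direction. That bears on the mechanism, but leaves your predicted reversal intact.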